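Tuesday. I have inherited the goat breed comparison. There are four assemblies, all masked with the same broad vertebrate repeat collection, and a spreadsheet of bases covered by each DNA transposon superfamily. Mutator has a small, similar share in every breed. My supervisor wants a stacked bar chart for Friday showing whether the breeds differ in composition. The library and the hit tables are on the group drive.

First I need to see whether the consensuses behind that Mutator slice contain a Mutator catalytic domain. I will translate them in six frames, compare them with trusted transposases, including hAT and P, and profile-align candidates to a curated DDE alignment. I want all three catalytic residues in register, along with the conserved sequence around them. The entries I am questioning stay out of the references.

The agreement among breeds is no reassurance. All four got their labels from one library, so one bad entry would draw the same false slice four times. Tighter filtering would leave its name untouched, and mammalian Mutator assignments have a history of lacking protein evidence.

I will colour bases as Mutator only if their family passes, or shares termini and target site duplications with one that does. The rest go in grey as unconfirmed. Should nothing pass, the legend will say "none confirmed" and give the raw coverage. I cannot claim goats never had these elements, because old copies decay. If Friday arrives before the alignments are done, I will mark the slice unverified.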